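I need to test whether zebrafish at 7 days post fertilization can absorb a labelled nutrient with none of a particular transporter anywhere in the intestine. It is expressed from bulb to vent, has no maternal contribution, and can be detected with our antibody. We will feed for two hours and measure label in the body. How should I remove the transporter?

A gut target at this age suggests a shortcut, since cells that drink in bulk can admit enough of an otherwise excluded reagent. Soaking day-6 larvae in 20 µM ordinary morpholino, for 24 hours before and throughout a meal, exploits this to give partial knockdown in pinocytic mid-intestinal enterocytes.

That serves when a reduction in those cells answers the question. You require complete absence along the whole intestine, and any transporter left could account for continued absorption. The conventional genetic approach is therefore the right one. Obtain or make a null allele, cross heterozygotes, and confirm loss of protein with your antibody. Feed at day 7 as planned, and compare homozygous mutants with their wild-type siblings.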